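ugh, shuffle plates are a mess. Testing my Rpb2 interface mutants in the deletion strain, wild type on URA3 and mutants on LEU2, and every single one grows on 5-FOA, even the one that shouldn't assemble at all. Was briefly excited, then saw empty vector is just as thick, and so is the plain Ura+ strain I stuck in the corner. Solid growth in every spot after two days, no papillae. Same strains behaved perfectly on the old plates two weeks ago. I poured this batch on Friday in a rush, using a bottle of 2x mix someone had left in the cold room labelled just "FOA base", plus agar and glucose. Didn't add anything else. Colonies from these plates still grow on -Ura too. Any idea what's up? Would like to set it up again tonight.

My bet is that these plates have no 5-FOA in them. "FOA base" probably meant the nutrient mix to which you add the drug. Solid growth of the plain Ura+ strain, with colonies still growing on -Ura, means there was no selection, so you've learned nothing about the mutants yet. Less likely, the drug was present but degraded, or the pH was too high for it to work. Fresh medium covers all three.

For 500 mL, dissolve 0.5 g 5-FOA, 3.35 g yeast nitrogen base with ammonium sulfate, 10 g glucose and your dropout mix in 250 mL water, including 25 mg uracil in total so that cells losing the plasmid can grow. Stir at about 50°C, keep the pH around 4 or just below, and filter sterilise. Combine with 250 mL autoclaved 4% agar cooled to 55°C, pour, and dry in the hood for 30 minutes.

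Tonight, spot tenfold dilutions from your original transformants, ideally grown in -Leu with uracil to allow plasmid loss, onto both FOA and -Leu. Include wild type on LEU2, empty vector and the Ura+ strain. After two to three days, wild type should grow and the other two should give at most a few colonies.

If any old plates remain, run one alongside. If only the new batch fails again, try another lot of 5-FOA.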